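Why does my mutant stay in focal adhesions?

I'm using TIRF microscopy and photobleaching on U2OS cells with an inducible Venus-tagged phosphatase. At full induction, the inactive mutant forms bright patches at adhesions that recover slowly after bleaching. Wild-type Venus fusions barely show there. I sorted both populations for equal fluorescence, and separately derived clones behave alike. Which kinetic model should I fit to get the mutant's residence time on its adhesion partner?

Hold off on fitting until you know the patches form without Venus. Ordinary Venus can dimerize weakly. If the mutation raises the local concentration a little, the tag might turn that into a large, slowly exchanging pool. The wild type might never get crowded enough. Sorting matches only total fluorescence, and your clones all share the tag.

Check which Venus variant you have, then put an unrelated monomer such as mScarlet on both proteins, with the same promoter, linker and terminus. Confirm that the red wild type is functional and image all four at similar expression. Using mean intensities, calculate (adhesion − background)/(adjacent cell area − background). A second-color paxillin marker will locate adhesions and show whether they have changed themselves.

If the mutant is enriched over wild type with both tags, beyond clone variation, proceed to kinetics. If only Venus gives patches, keep them out of your binding model and stain the untagged mutant, since red tags can mislead too. Such artifacts are not well characterized, and dimerization is only a suggested cause, so let the comparison decide.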